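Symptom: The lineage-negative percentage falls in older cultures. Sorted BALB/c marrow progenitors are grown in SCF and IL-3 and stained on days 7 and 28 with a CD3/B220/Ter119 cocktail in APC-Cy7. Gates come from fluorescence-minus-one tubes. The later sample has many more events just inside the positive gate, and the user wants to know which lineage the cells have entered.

Likely cause: Accumulated mast cells are binding the cocktail nonspecifically. Fluorescence-minus-one tubes omit the cocktail, so their boundary mislabels this dim smear as lineage-positive.

Remedy: Restain, adding a full-panel tube in which each lineage antibody is replaced by its isotype control at the same concentration and with the same fluorochrome. Reduce binding by blocking every tube with heparin plus Fc block, at a heparin dose that spares fresh marrow positives. Move the boundary above the isotype tube's smear, even if heparin is unavailable. Check that the smear is mainly FcεRIα-positive, as expected for mast cells.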